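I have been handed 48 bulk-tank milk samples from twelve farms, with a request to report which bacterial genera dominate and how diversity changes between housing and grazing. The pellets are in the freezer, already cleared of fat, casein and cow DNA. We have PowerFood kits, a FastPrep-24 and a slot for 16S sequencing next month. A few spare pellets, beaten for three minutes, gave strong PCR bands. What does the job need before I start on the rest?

Those bands cannot tell me which cells opened. Even hard beating tends to under-represent Staphylococcus and Streptococcus and lower Shannon diversity, probably because some walls survive it. That would distort both things I must report.

So I will digest first. Each pellet gets 450 µL MBL, 100 U mutanolysin and lysozyme, which I will fix at a final 25 µg/mL since the published dose is ambiguous. After 30 minutes at 37 °C, I add 10 µL proteinase K (12.5 mg/mL) for 30 minutes at 55 °C, shaking at 350 rpm throughout. Ten minutes at 70 °C, beating and the column follow.

How hard should I beat? More force need not mean more accuracy. I will try 10 seconds at 4 m/s and six 30-second runs at 6.5 m/s on a digested whole-cell mock of staphylococci, streptococci, Gram-negatives and Corynebacterium, keeping whichever lands nearer its known composition.

Labs disagree about the benefit of enzymes, so I will also extract spare milk with and without them and see whether the profiles differ beyond replicate scatter.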